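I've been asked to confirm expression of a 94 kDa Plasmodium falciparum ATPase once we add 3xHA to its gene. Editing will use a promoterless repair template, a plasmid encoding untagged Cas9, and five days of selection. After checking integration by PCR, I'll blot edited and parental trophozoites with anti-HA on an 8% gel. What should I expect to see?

I'll be naming a band from its position, which goes wrong whenever something else detectable travels equally far. In selections for self-cleaving DNA, for instance, salt can fold uncut strands so tightly that they run with the cut product and get counted as activity.

Is there a second candidate in my lane? Cas9 can linger after brief selection, and the 3xHA version on common pDC2-type plasmids gives a band near 168 kDa and can give a presumed fragment near 95 kDa. The parent has neither, so that fragment would pass for my ATPase.

But it needs the epitope to show up, and our Cas9 has no tag. However much remains, anti-HA won't report it. The parent is therefore an adequate control. If the ATPase is detectably expressed, I expect a band near 97 kDa, allowing for the tag, in the edited lane only. I'll run the two samples as planned.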